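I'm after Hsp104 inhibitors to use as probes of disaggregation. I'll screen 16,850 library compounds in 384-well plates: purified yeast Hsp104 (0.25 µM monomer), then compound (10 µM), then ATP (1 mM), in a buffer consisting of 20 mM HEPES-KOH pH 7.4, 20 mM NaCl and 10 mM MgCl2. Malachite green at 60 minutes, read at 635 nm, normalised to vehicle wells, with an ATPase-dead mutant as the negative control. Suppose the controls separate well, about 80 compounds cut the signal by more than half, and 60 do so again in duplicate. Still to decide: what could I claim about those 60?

Good control separation shows that the assay detects Hsp104-dependent phosphate release, and retesting shows that the decreases are reproducible. Neither establishes their cause.

The main concern is colloidal aggregation. Some library compounds form particles at 10 µM that adsorb and inhibit proteins non-specifically. This buffer contains no detergent or carrier protein, and Hsp104 at roughly 25 µg/ml cannot be relied on to saturate those particles. The 60 hits are only 0.36% of the library, while aggregators can make up roughly a percent or more under detergent-free conditions. They could therefore account for most of the list, and would repeat faithfully in duplicate. The ATPase-dead mutant would not expose them.

Compounds could also suppress malachite green colour development. This is probably a smaller contribution, readily checked by adding each to a phosphate standard. Finally, ATP turnover without substrate is an imperfect proxy for disaggregation, so even a specific inhibitor needs a functional test.

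The defensible claim is that 60 compounds reproducibly lower the signal in this ATPase assay. Many, possibly most, are likely to be non-specific, and none yet qualifies as a probe. Fresh stocks should be tested in dose response with and without about 0.01% Triton X-100, after confirming that the enzyme and readout tolerate it. Loss of inhibition with detergent, particles detected by light scattering, or inhibition of an unrelated enzyme would argue against a hit. Survivors then merit binding and disaggregation assays, with counterscreens against Hsp70 and the reporter enzyme.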